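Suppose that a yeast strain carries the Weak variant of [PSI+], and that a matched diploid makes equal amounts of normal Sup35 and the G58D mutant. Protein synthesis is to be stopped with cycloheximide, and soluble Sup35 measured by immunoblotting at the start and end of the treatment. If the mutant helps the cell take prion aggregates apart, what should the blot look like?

Expect the mutant's soluble band to stay about level. This can be a positive result, because in wild-type cells carrying Weak or Sc37 [PSI+], soluble Sup35 falls during the chase. The aggregates probably go on capturing monomer faster than they release it. G58D at a 1:1 ratio removes the fall, so an experimenter who insists on a rise can miss its effect.

The pattern is established for tetO2-driven expression in 74-D694 diploids. Begin by finding the baseline in your own strain.

1. Treat the wild type with cycloheximide for 1.7 hours, sampling before and after.
2. Incubate part of each lysate in 2% SDS at 53°C. The Sup35 that enters the gel is the soluble pool. Heat another part to 100°C to measure the total.
3. If soluble protein falls while the total holds, a flat signal is the wrong baseline. If the total falls too, look for degradation or sample loss.
4. Chase wild-type and mutant strains carrying the same variant, and calculate R = soluble after / soluble before for each.
5. Compare the mutant's R with the wild-type R. This step matters most, since comparing it with 1 ignores the decline that would otherwise have occurred.
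6. Run a parallel chase with cycloheximide plus guanidine hydrochloride to inhibit the disaggregase Hsp104. A reasonable starting dose is 3 mM, borrowed from other assays.

With G58D, the pool holds up because of Hsp104, so expect guanidine to lower it again. The assay does not measure release directly, and slower capture could contribute. A question about curing also needs its own count of prion-free colonies.

When the mutant's R exceeds that of the wild type and guanidine brings it down, report indirect evidence of enhanced disassembly, even if the band never brightens.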